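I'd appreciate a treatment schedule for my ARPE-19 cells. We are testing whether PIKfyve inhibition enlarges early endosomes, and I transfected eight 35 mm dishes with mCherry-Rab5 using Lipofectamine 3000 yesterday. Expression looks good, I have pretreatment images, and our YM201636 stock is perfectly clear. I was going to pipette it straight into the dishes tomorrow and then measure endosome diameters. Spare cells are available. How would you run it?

The most important change is to wash the cells at least three times before they see the drug. Transfection reagents can make YM201636 precipitate in the dish, however clear the stock, leaving a lower and uneven dose. Neither waiting until tomorrow nor changing the medium once can be relied on to prevent this.

1. Set up mock-transfected and untransfected dishes today.
2. Tomorrow, warm 8 mL or more of complete medium per dish, and use some to make drug and vehicle media.
3. Take every dish through three rounds of adding 2 mL of plain complete medium, rocking, and aspirating. Keep the monolayer moist.
4. Add treatment and begin timing. Establish dose and duration on washed spare ARPE-19 cells first.
5. Scan for new particles then and before imaging, alongside transfected vehicle controls.

Three rounds is a practical starting point that has not been optimised. If you find particles, or the drug affects mock-transfected cells less than untransfected ones, increase washing before concentration. Vacuoles alone show only that some inhibitor is working.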